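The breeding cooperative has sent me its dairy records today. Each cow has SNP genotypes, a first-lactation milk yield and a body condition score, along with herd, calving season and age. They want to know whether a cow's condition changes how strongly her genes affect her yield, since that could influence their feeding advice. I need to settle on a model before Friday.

Condition is heritable, and yield could just as well modify its genetics. If so, condition contains g×yield, with g a genetic value. An interaction score would pick up g, and multiplying it by recorded condition would give roughly g²×yield, which predicts yield automatically. Robust standard errors cannot remove that bias. I need condition's polygenic score in the product, because it lacks g×yield.

I'll keep unrelated cows, standardize both traits and split 80:20. In the larger set, I'll fit yield ~ aG + condition + b(G×condition) and condition ~ dG for each SNP, with covariates. In the remainder, dosages weighted by a, b and d give standardized scores S_add, S_int and S_cond. I'll test the product in:

yield ~ S_add + recorded condition + S_int + S_int×S_cond + covariates

Then I'll swap traits, redo both scans and correct for two tests. A lone signal supports its direction if the other test had power, without establishing causation.

This costs power and is unsuitable if S_cond predicts condition poorly. Its support is mainly simulated, so I'll check null and one-way interactions on these cows' genotypes.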